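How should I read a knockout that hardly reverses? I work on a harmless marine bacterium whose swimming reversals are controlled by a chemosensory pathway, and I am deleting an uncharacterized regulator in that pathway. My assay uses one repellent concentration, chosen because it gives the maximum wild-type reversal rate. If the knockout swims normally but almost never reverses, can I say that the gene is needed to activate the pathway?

Not yet, because one concentration cannot show whether signal is too low or too high. In surface-moving Myxococcus xanthus, a mutant lacking a brake reverses excessively under weak stimulation but stops under strong stimulation. That is only a risk in your swimmer, but it is cheap to check. Assay knockout, wild type and a pathway null with no repellent and with a quarter, half and all of your concentration. If the knockout stays low, favor a positive role, unless basal signaling is already high, in which case lower it and retest. If it starts above wild type and then collapses, don't call the gene a required activator.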